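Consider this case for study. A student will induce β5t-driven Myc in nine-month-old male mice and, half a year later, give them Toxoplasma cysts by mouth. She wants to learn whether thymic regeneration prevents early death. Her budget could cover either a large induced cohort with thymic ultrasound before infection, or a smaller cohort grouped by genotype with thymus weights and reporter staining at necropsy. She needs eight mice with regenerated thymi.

1. Which option should she take?

She should take the first. Only about a third regrow, so grouping by genotype dilutes the survival benefit.

2. Why can't necropsy sort them?

The infection shrinks thymi within days, and reporter staining is similar with or without regrowth.

3. How should she proceed?

She should check her response rate and calibrate ultrasound against cell counts in an uninfected pilot. She should then induce at least 24, classify before infection, and analyze enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls separately.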